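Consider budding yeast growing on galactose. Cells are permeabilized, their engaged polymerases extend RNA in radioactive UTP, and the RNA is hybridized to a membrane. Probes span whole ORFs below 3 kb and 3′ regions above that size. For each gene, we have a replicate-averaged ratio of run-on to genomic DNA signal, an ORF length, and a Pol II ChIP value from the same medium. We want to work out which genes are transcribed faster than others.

Run-on signal falls with length more steeply than ChIP signal does, even after division by genomic DNA. That division captures hybridization differences, but it cannot capture run-on labeling, which is skewed toward 3′ ends, possibly because polymerases advance during the reaction.

Express both log2 datasets as z-scores over shared genes. Within one probe design, write:

run-on z = T(L) + A(L) + gene-specific activity

ChIP z = T(L) + gene-specific occupancy

Here T is the real trend with length L, and A is the artifact. Lowess smoothing against L, starting at a 20% span, averages away the gene-specific terms. Subtracting the curves then cancels T:

A(L) = run-on curve − ChIP curve

Restoring the original run-on log2 mean and standard deviation gives:

corrected log2 rate = (run-on z − A(L)) × SD + mean

Because A depends on probe position, each design needs its own curves. Because it also varies continuously with length, a single offset at 3 kb cannot remove it. The derivation assumes that ChIP's trend is real, and if the curves coincide, nothing needs subtracting.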